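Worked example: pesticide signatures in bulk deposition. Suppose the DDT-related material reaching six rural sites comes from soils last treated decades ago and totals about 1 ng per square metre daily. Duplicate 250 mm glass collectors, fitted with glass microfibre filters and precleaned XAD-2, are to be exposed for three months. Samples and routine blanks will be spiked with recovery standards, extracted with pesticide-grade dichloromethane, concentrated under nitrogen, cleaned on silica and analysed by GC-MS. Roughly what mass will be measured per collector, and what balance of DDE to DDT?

The detail to notice is how little material each collector receives. A 250 mm opening has an area of π × 0.125² = 0.049 m², so 90 days at 1 ng per square metre daily delivers about 4.4 ng.

At that level, could the solvent, resin or glassware supply much of the signal? Evaporation does concentrate impurities, but inflating the result by even a quarter would take about 1 ng of DDT compounds specifically. The usual laboratory contaminants are phthalates, siloxanes and hydrocarbons, which silica cleanup and GC-MS distinguish from these analytes. With pesticide-grade solvent and precleaned XAD-2, a rough expectation is a blank between undetectable and 0.1 ng, around 2% of the sample or less. The routine blanks would reveal anything larger, so the estimate stands.

The mass is also comfortably measurable. In a final volume of, say, 100 µL, it gives about 44 pg/µL in total, enough to quantify the main compounds by selected-ion monitoring. The recovery standards account for processing losses.

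The composition follows from the age of the source. Over decades in aerated soil, much of the DDT becomes the more persistent DDE, which also volatilises more readily. The exact ratio depends on the soils.

Each collector should therefore yield **roughly 4–5 ng after recovery correction, with DDE exceeding DDT**, the usual signature of weathered residues.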